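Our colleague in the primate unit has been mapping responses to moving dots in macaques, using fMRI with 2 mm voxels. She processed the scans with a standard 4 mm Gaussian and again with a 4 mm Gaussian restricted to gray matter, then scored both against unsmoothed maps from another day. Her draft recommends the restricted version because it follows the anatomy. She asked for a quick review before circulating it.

The draft cannot yet credit anatomy. Macaque cortex is about one voxel thick here, so the masked kernel averages fewer voxels, which an unsmoothed reference may reward. She should run repeated unit-variance white noise through both pipelines and calculate N = 1/output variance at each gray matter voxel. She should then narrow the standard Gaussian until median N matches, check real residual variances, and rescore with an unsmoothed condition included. A lead that survives matching supports her explanation. If neither filter beats no smoothing, the better one merely cost less agreement.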